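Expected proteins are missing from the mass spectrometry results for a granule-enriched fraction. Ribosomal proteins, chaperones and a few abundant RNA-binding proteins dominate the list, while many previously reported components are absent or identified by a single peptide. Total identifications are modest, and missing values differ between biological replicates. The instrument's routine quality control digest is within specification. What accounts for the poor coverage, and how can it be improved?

The likeliest explanation is a small amount of granule material in a large background of co-sedimenting protein. Ribosomes and chaperones pellet readily, and their peptides crowd out scarce components. With data-dependent acquisition, weak peptides are sampled inconsistently, producing single-peptide hits and variable missing values. The passing quality control digest makes an instrument fault unlikely, but does not test sample preparation.

First, blot input, supernatant and pellet for two known markers and one missing protein, with an unstressed control. Weak stress-dependent enrichment points to induction or fractionation. Confirm granules by microscopy, shorten the washes if markers are being lost, and add an immunoprecipitation against a core component such as G3BP1 or Pab1 if background dominates. Abundant 60S proteins suggest contamination, since stress granules mainly contain 40S subunits.

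If the blots look good, suspect poor peptide recovery. Granule pellets dissolve badly, so heat them in 5% SDS, sonicate, and clean up by S-Trap or SP3. Digest with Lys-C and trypsin at about 1:50 overnight in low-binding tubes, then measure the peptides and inject equal amounts, typically 200 to 500 ng for nanoflow. The existing runs can help here: a weak total ion signal suggests low loading, missed cleavages above roughly 25% suggest poor digestion, and peaks spaced 44 Da apart indicate PEG or detergent contamination.

Next, use data-independent acquisition with at least four biological replicates, which usually improves both depth and completeness. If that is unavailable, high-pH fractionation adds depth, and reanalysis with match between runs may recover missing values at no cost. For a short list of essential proteins, targeted PRM is more sensitive. Avoid resting conclusions on imputed values.

Some absences will be real, because published lists pool different stresses, cell types and methods, and loosely associated proteins leave during lysis. If a protein is visible in granules but consistently stays in the supernatant, use mild formaldehyde crosslinking or TurboID or APEX2 proximity labelling.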